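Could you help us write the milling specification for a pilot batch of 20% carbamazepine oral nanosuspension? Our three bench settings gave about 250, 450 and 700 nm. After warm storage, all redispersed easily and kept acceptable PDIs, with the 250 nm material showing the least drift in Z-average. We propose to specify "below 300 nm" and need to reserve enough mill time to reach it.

Hold that specification, because it could lock in your least stable product. Finer crystals dissolve more readily and can supply growing needles that DLS sampling misses, particularly in the warm.

First, put redispersed, undiluted material from each setting under an optical microscope at 200× and 500×. Do this when fresh and after ten days sealed at room temperature and 40 °C. Eliminate settings that yield needles exceeding 2 µm, however steady their Z-average. Base the specification on a setting that stays needle-free in independent preparations, and include microscopy in it. Shelf life needs longer testing.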